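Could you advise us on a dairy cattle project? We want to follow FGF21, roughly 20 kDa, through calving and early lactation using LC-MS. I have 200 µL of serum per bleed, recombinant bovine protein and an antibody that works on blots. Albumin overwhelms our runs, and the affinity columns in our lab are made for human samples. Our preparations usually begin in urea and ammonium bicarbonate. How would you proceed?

Dilute the serum in pure water and bring it to 60% acetonitrile. Leaving out the buffer matters most, since salt can make small proteins precipitate alongside albumin. That warning rests on limited evidence with phosphate and PBS, but I would avoid bicarbonate too. Save urea for the digestion, because the solvent partly unfolds proteins itself and urea could hinder albumin removal. Do not settle for 50%, where that removal is incomplete.

Begin with pooled cow serum at six levels from 45% to 70%. Stain for albumin and blot for FGF21 in both fractions, selecting the lowest level that separates them. If none works, dilute further with water.

Assuming 60% holds, combine 200 µL of serum, 200 µL of water and 600 µL of acetonitrile. Give it 10 minutes in a sonic bath at 20 °C and 10 minutes at 12,000 × g, then vacuum-dry the liquid.

Finally, estimate recovery from recombinant protein added before versus after precipitation. Your lowest samples may need an additional size-exclusion cleanup.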